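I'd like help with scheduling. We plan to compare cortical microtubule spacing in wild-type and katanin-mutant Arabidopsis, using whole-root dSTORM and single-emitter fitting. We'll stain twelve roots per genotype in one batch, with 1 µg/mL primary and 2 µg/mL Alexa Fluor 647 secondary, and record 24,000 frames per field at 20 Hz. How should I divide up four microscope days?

Before dividing them, consider that every replicate inherits one untested labeling density in thick tissue. Methods that pinpoint individual emitters falter when too many shine together or glow from other depths. That error is systematic, so repeating the measurement doesn't remove it.

Root walls force illumination deeper than TIRF would reach, exposing unfocused dye, and tightly packed microtubules give overlapping blinks. Close neighbors could merge, making spacing look wider, particularly in whichever genotype is more bundled. At worst, all four days would yield no traceable filaments.

Give the first day to a pilot, and postpone staining the main batch. Even 2 µg/mL of secondary can be far too much for intact roots, though this hasn't held in every lab and needs checking in yours. Keeping the primary at 1 µg/mL, compare 0.02, 0.04, 0.1, 0.4 and your planned 2 µg/mL in both genotypes. Each field takes twenty minutes, so this fits comfortably. Choose one concentration, likely 0.04-0.1 µg/mL, with the best precision that leaves filaments continuous in both. Then stain the batch, and image four roots of each genotype on each remaining day.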